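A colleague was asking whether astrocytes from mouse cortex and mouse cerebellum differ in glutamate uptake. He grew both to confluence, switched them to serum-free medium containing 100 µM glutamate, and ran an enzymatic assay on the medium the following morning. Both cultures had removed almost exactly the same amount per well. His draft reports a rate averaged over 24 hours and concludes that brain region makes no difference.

The conclusion does not yet follow, because both cultures may have used everything they were given. Astrocytes carry high-affinity glutamate transporters. Glioblastoma monolayers with similar machinery can clear 100 µM in about 3 hours, then sit near zero for the other 21. If that happened here, his rates are about eightfold too low or worse, and a fast culture would look identical to a slower one.

He should first see whether the morning readings lie at the assay's floor. If so, the rates are only lower bounds, and he should repeat the feed with collections at 0, 0.5, 1, 2, 3, 6 and 24 hours, including wells without cells.

The comparison belongs in the initial straight portion of each curve. After cell-free correction, the fall in µM per hour, times mL of medium, divided by mg of protein, gives nmol per hour per mg. Several fitted points should sit well above the detection limit.

The 3-hour estimate is borrowed from tumor cultures, where results are themselves mixed, so his own curves must establish the timing.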